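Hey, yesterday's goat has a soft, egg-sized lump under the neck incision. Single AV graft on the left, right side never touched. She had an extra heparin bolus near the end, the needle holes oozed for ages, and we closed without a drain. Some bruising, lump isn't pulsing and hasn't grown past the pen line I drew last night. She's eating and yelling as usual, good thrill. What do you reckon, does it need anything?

Probably just watching. It sounds like a small hematoma from the heparin and oozing, and it has stopped growing. Don't aspirate or wrap it tightly, since that risks infecting or compressing the graft.

1. Check the pen line, thrill and breathing every few hours today, then twice daily with her temperature. A photo with a ruler helps.
2. Log it and let the vet know, checking before any further heparin. Protocol antiplatelets can usually continue.
3. Call immediately if it grows, tightens or pulses, the thrill fades, her gums pale, or she struggles to breathe or swallow. Heat, discharge or fever needs a same-day visit.

Keep her away from collars and feeder bars. Expect it to firm up, then shrink over two to three weeks, and scan it if it doesn't.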